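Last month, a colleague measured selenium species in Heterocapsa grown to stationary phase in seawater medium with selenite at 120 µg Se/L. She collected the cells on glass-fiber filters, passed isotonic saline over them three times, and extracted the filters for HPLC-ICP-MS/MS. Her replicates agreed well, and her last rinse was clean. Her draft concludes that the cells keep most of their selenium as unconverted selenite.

Selenite in an algal extract can come from cell surfaces and trapped medium as well as the interior. Saline may leave the bound portion in place, and filter harvesting can multiply carryover. Neither close replicates nor a clean rinse excludes this, so the conclusion is premature.

She should repeat the harvest by centrifugation (20 minutes, 5,700 × g) and include phosphate in three successive washes (10 minutes each, 3,800 × g), all at 4 °C. A suitable calcium- and magnesium-free solution contains 25 mM sodium phosphate, 2.4 mM NaHCO₃ and 0.6 M NaCl at pH 7.5. Pellets need full resuspension each round and immediate freezing in liquid nitrogen afterward.

The approach has had limited validation, so her own extracts must decide. Portions of one culture washed once, twice and three times, with or without phosphate, should show selenite per cell settling while organic peaks stay constant. Continued decline warrants another wash, whereas organic losses warrant adjusting salinity or spin force. After checking by standard addition, she can claim only putative, wash-resistant selenite.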